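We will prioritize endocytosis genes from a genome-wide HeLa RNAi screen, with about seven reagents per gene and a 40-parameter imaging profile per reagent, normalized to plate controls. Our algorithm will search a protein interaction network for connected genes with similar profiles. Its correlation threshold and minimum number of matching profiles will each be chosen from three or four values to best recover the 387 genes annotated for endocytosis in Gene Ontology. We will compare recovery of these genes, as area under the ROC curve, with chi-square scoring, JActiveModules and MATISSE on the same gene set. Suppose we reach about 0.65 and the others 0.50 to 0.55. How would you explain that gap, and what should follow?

An RNAi profile mixes the effect of silencing the intended gene with off-target effects that vary between reagents. A true phenotype tends to recur across reagents and among proteins that work together, whereas off-target patterns seldom do. Your algorithm looks for that agreement across 40 parameters. Chi-square scoring measures phenotype strength, which off-target effects can also produce, while JActiveModules and MATISSE ordinarily use one score or profile per gene and so lose the agreement between reagents.

Choosing two settings on the same 387 genes used for evaluation does favour your method, but the advantage can be estimated. With that many positives and a much larger background, the standard error of the area under the curve is roughly 0.015. Picking the best of 9 to 16 independent combinations would add roughly 0.02 to 0.03 by chance. Your combinations will produce strongly overlapping rankings, so the real gain should be smaller. It cannot account for a gap of 0.10 to 0.15.

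I would read the gap as a real improvement in recovering endocytosis genes, most plausibly from combining reagent-level profile agreement with network connections. An area of 0.65 is modest but useful for prioritization, when the alternatives are close to chance. Report the settings tried, use the ranking to choose candidates, and test the leading unannotated genes in well-supported modules with independent reagents or rescue in an uptake assay.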